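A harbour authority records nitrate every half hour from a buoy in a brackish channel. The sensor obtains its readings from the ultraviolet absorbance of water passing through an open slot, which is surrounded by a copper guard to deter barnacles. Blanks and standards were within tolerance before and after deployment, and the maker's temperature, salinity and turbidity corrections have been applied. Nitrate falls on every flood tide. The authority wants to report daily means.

**1. When does copper antifouling make nitrate read low?**

It can do so when sampled water touches copper before a Griess colour assay. Leached Cu(I) apparently destroys the diazonium intermediate, so less dye forms.

**2. Could that explain these flood-tide dips?**

No. This sensor measures nitrate's own ultraviolet absorbance, so there is no intermediate to destroy. The dips are consistent with nitrate-poor seawater arriving.

**3. How should the authority proceed?**

It should keep the guard, apply its routine quality flags, and divide the sum of each day's valid readings by their number.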